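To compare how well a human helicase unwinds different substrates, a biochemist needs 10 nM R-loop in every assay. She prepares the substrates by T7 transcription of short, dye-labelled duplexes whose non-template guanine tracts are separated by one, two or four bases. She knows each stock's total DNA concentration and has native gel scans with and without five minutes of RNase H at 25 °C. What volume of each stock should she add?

Transcription divides the DNA among duplex, a faster-migrating R-loop containing a DNA G-quadruplex, and a slower R-loop containing a DNA:RNA quadruplex. Let the two R-loops occupy fractions a and b of the undigested lane. Mild digestion typically clears the slower species but leaves a lane fraction u of the faster.

The signal lost is then a + b − u, although a stock with total DNA concentration C contains C(a + b) of R-loop. For assay volume V, it follows that:

Stock volume = (10 nM × V) / [C(a + b)].

Using the lost signal would multiply the dose by (a + b)/(a + b − u). If half the R-loops survived, she would add double. Survival increases as quadruplex loops shorten, so unequal dosing could masquerade as helicase preference.

Before pipetting, she should verify that both bands run above a quadruplex-only marker, that neither forms with ITP plus GMP replacing GTP, and that 7-deaza-GTP plus GMP removes only the slower. Protection is not seen everywhere, so she should also compare timed digests at 25 and 37 °C beside the marker.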